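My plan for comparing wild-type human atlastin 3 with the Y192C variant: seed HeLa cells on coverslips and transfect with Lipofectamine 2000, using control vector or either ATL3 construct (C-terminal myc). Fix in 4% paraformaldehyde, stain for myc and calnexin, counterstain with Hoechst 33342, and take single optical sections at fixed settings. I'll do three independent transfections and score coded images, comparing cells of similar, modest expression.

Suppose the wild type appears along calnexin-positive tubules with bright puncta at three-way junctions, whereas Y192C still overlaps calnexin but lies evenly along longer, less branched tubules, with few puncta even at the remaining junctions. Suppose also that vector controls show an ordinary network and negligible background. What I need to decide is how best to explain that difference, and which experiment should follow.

Fixed-cell immunofluorescence works best on structures that hold their shape during crosslinking, and ER tubules are delicate enough for paraformaldehyde to bead or fragment them. To explain this result, however, fixation would have to create junctional puncta selectively with wild type while producing long, continuous tubules with Y192C. That is unlikely with identical processing and normal vector controls.

Single optical sections also rely on the network being nearly flat, since branches leaving the plane disappear. The periphery of a spread HeLa cell largely meets that condition. Moreover, puncta are missing from junctions that remain visible, so neither missed branches nor fewer junctions explains their loss. A tag or overexpression effect is similarly unconvincing, because both proteins carry the same tag at similar, modest levels and the wild type localises as expected.

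The best explanation is that Y192C reaches the ER but fails to concentrate at junctions and impairs network formation, probably through defective atlastin-mediated fusion. Reduced branching despite endogenous atlastins suggests dominant interference, although still images cannot distinguish reduced junction formation from increased loss. The next experiment should be a rescue in atlastin-depleted cells, comparing matched levels of wild type, Y192C and a GTPase-defective control while imaging a live ER marker. Scoring successful fusions per tubule contact and junction lifetimes would separate those possibilities, and co-expressing wild type with Y192C would test dominance. The likeliest outcome is that Y192C restores branching less effectively than wild type.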